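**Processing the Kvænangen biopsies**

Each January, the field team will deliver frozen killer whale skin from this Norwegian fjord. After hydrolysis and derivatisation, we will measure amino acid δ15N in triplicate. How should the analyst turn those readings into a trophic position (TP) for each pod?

1. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5. It gives plausible values here, whereas the usual Glu − Phe equation lands about two levels low.
2. Verify it against contrasting known diets, staying within one population and tissue. Labs' findings differ, and it can misrank species and, in teeth, killer whale diet groups.
3. If TP misses small dietary differences, try clustering multi-amino-acid profiles, similarly verified, because threonine is unreliable.
4. Reject the formula if it misranks your groups. Otherwise, report TP when levels also match, and a relative index when they don't.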